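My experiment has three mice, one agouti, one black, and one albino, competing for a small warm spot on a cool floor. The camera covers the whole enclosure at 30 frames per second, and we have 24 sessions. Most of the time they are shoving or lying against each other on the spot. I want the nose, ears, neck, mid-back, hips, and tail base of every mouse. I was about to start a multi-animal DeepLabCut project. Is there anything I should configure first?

Set `multianimal=False`. The multi-animal pipeline has to group detections into bodies and follow them through time, and on your warm spot it will tend to discard points and confuse mice. A larger training set does little about that. A single-animal project always reports every part, and your three coats let it learn whose part is whose.

List your eight landmarks once per coat, giving 24 parts such as `agouti_neck`, `black_neck`, and `albino_neck`. Build three separate skeletons. Mark all three mice in each frame, sampling heavily from pileups, and grow the set by about 200 frames until validation accuracy no longer improves.

For validation, hand-label unseen footage on and off the spot. Accept a point only when mouse and landmark are right and it lies within a preset distance. Judge by accepted points over all hand-labeled points, so that omissions count.

Misplaced points and confused parts may become more common, so check for jumps and stretched bodies. The supporting evidence is small, which makes a multi-animal baseline trained on the same labels worthwhile.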